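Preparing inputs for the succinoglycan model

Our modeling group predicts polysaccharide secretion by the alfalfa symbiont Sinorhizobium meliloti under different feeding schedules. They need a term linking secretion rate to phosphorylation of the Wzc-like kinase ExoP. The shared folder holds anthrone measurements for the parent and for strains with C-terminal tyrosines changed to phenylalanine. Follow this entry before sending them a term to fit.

1. Withhold the phenylalanine data from the fit initially. A tyrosine hydroxyl may stabilize contact between subunits, so removing it can resemble adding phosphate. Entering these strains as "zero phosphorylation" could invert the term and the predictions built on it.
2. Obtain three strains that retain every tyrosine: a Walker A lysine-to-alanine mutant, a deletion of the partner phosphatase and the double mutant. Do not substitute an exoP deletion, which also removes the protein's role in polymer assembly.
3. Measure secretion per biomass beside the parent. Assign an inhibitory term if kinase inactivation raises it and phosphatase loss lowers it, or a stimulatory term for the reverse. If both lower it, leave the sign open, because cycling, protein loss or impaired nucleotide binding could be responsible.
4. Check that the double mutant matches the inactive kinase. Otherwise, the phosphatase may need its own term.
5. Blot for ExoP and phosphotyrosine, since abundance can shift. Verify inactivation in the phosphatase-free pair.
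6. Admit the older data as unphosphorylated only where they agree with the inactive kinase. Label the term "kinase activity," because other substrates may contribute.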